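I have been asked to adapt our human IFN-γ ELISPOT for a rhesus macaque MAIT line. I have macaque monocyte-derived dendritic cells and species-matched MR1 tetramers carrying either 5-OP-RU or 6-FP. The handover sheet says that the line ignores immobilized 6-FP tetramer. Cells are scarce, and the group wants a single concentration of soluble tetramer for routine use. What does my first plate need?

A 6-FP tetramer that does nothing when immobilized can still activate T cells when dendritic cells receive a lot of it. The handover sheet only covers direct recognition, and my wells will contain cells that take up the reagent. The effect is known from a single clone and has no established cause, so I have to find out whether this macaque system shows it.

That means I cannot save cells by dropping the control dilutions. I will run both tetramers side by side, starting well under 0.1 pM and finishing at the most we would ever use. Dendritic cells plus T cells in medium will set my baseline. I will draw the 6-FP curve separately and watch its last few points.

Our routine concentration must leave 6-FP at baseline while giving a convincing, submaximal 5-OP-RU signal. The usual dendritic cell EC50 of roughly 0.2–1 pM is only a starting guess here. If the control climbs, I will record where, then repeat those doses without dendritic cells and with anti-MR1 or isotype antibody.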